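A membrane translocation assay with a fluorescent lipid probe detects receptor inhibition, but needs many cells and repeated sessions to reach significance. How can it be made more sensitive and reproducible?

The biggest gain usually comes from measuring each cell against its own baseline in a line with low, uniform probe expression. Make a stable or inducible line and sort for a narrow, dim population, since excess probe raises cytosolic background and competes for the lipid. Record a short baseline, stimulate, and follow the same cells through the response. Use the area under the curve over a predefined window, which is less noisy than a single time point.

Next, check the agonist dose. Saturating stimulation can hide partial inhibition because spare receptors still drive a full response. Run a dose response and work around the EC50 to EC80, with a fixed inhibitor preincubation, typically 30 to 60 minutes.

Then improve the readout. Coexpress a membrane marker in another color and take the probe to marker ratio, which corrects for shape changes and some focus drift. TIRF usually gives a much larger signal change in adherent cells. On a confocal, cytosolic depletion is often more reliable than tracing the edge. If recruitment is weak, a tandem domain probe can help, though it also perturbs signaling more.

For reproducibility, fix cell density, starvation time, temperature and addition volume, and use single-use agonist aliquots. Include vehicle and full inhibition controls in every session and scale results between them. Image several fields in multiwell plates, with automated segmentation and exclusion rules set beforehand.

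Your existing data can show where to start. If cells vary widely within a dish, work on expression and the readout. If session averages vary most, more cells won't help much, so tighten handling and analyze with session as a blocking factor. You'll still want at least three independent sessions, since cells sharing a dish aren't independent replicates.

If it remains too laborious, convert to BRET between a luciferase-tagged probe and a membrane-anchored acceptor. You lose single-cell detail, but each well averages thousands of cells and a full inhibition curve fits on one plate.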